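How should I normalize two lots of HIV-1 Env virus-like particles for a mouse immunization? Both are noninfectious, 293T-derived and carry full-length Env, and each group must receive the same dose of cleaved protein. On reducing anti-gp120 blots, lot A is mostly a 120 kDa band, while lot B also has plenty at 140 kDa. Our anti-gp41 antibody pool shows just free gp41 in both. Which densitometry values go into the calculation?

Summing both bands is the usual instinct, but it would probably shortchange group B. Uncleaved gp160 can migrate at 140 kDa and escape a pool that readily detects free gp41. This is documented for only one clone, so check before dosing.

Blot with the membrane-proximal antibody 2F5 (2 µg/ml, epitope permitting), alongside equivalent gp160 and Env-negative particles. Specific signal restricted to the upper band, even if weak, favors precursor. Seek agreement from PNGase F digestion and GNA staining. If precursor is supported, normalize on the unsaturated, background-corrected 120 kDa band alone.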